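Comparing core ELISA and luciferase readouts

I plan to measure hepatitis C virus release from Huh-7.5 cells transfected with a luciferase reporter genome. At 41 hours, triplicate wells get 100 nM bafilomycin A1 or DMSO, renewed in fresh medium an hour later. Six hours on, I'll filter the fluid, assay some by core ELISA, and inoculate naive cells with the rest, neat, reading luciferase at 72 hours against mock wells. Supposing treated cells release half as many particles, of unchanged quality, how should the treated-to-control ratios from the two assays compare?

Let's follow what is in the tube. The medium we collect contains virus, but in the treated arm it also contains nominally 100 nM bafilomycin, because we renewed the drug at the medium change. Filtering removes cells and debris, but is no reliable way to remove a small molecule.

For the ELISA, that hardly matters. We lyse the particles and detect core with antibodies, which bafilomycin should not disturb. Core leaking from damaged cells could inflate the treated value, but seven hours of exposure is unlikely to kill enough cells to hide a twofold difference.

The infection assay is more vulnerable, because we put that fluid on naive cells undiluted. Could the carried-over drug block entry? Hepatitis C virus needs acidified endosomes to fuse, and bafilomycin inhibits the proton pump that acidifies them. It works at roughly a few to a few tens of nanomolar, so even if we lost half to cells, plastic and the filter, we would still expect a strong block. It also acts quickly and washes out slowly, so replacing the inoculum after a few hours would not reliably rescue infection. If we leave it on for 72 hours, toxicity will probably lower luciferase further. Mock wells only give us the background and correct for none of this.

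So we should expect a core ratio near 0.5 and a much lower luciferase ratio, probably below 0.1 and possibly at mock level. That would look like a loss of infectivity per particle even though the particles are normal. To measure their real infectivity, we should remove the drug from the virus, processing both arms identically, or dilute it below about 1 nM if the signal allows. We should also spike control fluid with 100 nM bafilomycin after collection and process it alongside. Once that spike has no effect, both ratios should be near 0.5.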